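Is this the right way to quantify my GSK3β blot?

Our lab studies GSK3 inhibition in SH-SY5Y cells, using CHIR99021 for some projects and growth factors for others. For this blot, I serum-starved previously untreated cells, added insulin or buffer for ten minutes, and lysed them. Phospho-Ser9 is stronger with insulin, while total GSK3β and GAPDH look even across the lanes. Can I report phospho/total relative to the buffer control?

Best answer: Yes. That ratio can mislead when treatment lowers total GSK3β, as a day of 10 µM CHIR99021 can in these cells, because it then rises without any additional phosphoprotein. Your cells received only a brief insulin pulse, and total GSK3β is steady, so that concern does not apply. Insulin inhibits GSK3β through Akt-mediated Ser9 phosphorylation, making this the appropriate readout. Divide phospho-Ser9 by total GSK3β in each lane using unsaturated bands, divide by the matched buffer ratio, and summarize across independent experiments.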